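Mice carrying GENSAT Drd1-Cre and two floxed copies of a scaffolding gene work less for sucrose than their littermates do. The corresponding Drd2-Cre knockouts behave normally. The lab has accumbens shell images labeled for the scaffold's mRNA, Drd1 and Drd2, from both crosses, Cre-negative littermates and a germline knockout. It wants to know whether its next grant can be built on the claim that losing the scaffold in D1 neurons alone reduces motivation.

The claim rests on GENSAT Drd1-Cre, which can deplete a floxed transcript in most shell D2 neurons as well. Deletion is permanent, so scant adult marker overlap offers no protection. Evidence for this loss is limited and its developmental origin unproven, so derive what remains from the images.

Within one cell type, let c be the probability that an intact cell scores positive, measured in Cre-negative mice. Let n be that probability for a deleted cell, measured in the germline knockout. Stray dots or truncated transcripts can push n to about a fifth under lenient scoring.

If a fraction r retains expression, the conditional's positive fraction is

p = rc + (1 − r)n,

which rearranges to

r = (p − n) / (c − n).

Solve for each cell type, using jointly processed sections scored blind with thresholds set on both controls. Selectivity requires r near zero for D1 and near one for D2.

If both fall, the normal Drd2-Cre behavior argues only that D2 loss is insufficient. Combined loss could still be required, so the grant should propose adult D1-restricted deletion, validated identically.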